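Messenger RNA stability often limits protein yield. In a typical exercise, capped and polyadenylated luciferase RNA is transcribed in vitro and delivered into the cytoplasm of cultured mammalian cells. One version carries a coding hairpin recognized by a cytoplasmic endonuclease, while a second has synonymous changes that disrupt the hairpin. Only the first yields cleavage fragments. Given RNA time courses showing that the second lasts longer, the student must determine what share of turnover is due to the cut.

Synonymous controls can mislead when a transcript is made in the nucleus and carries a usable splice donor. The altered bases may supply a new acceptor, allowing the spliceosome to divert RNA into decay. Stabilization then understates the role of cleavage, and an in-frame deletion and a donor mutation are needed to separate the effects.

Here, however, the RNA is made in a tube and delivered to the cytoplasm. It does not pass through nuclear splicing, so even a perfect acceptor motif would not open that route. The ordinary comparison is appropriate, with no need for splicing controls.

Normalize each time course to its first sample after delivery is complete. Plot the natural logarithm of full-length RNA against time, check that the decline is roughly linear, and take the negative slope as the decay constant. Subtract the recoded RNA's constant from that of the original, and divide the difference by the original constant. Report this as the share of turnover attributable to cleavage, with uncertainty calculated from independent deliveries.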